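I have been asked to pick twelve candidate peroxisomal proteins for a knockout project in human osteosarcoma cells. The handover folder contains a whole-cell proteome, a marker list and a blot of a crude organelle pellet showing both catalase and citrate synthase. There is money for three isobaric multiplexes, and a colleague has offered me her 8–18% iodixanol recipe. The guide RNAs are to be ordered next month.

A rushed shortlist could have us knocking out mitochondrial proteins, because that gradient may band the two organelles close together. The mixed pellet tempts me to dismiss pelleting, but I only need reproducibly different profiles. Sedimentation scales with diameter squared times excess density, and mitochondria are often larger. That is probably why closely spaced spins can do better here.

I'll break the cells gently in detergent-free isotonic sucrose, clear at 200 × g, and collect nine successive pellets up to about 120,000 × g, plus the supernatant. Each replicate gets one multiplex, and each profile gets normalised to sum to one.

My likelier false candidates then come from the ER, or possibly endosomes. ER/plasma membrane and lysosome/mitochondrion may blur too, but matter less for this list. I'll inspect later principal components, merge unresolved classes and check cross-validated marker F1 before ranking anything. Candidates from a merged class will need imaging.

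This advantage doesn't appear in every lab, so I'll blot pilot fractions for markers before spending a multiplex.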